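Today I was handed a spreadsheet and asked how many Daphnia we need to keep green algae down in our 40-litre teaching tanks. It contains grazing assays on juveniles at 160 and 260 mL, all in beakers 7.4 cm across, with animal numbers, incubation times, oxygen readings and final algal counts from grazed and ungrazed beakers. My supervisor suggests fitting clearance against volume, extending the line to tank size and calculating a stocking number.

These numbers were produced by pouring more water into the same beaker, so the larger volume was also relatively taller. Depth rose from 3.7 to 6.0 cm, taking depth over diameter, r, from about 0.5 to 0.8. Higher ratios make Daphnia rest more, swim more slowly and clear less, whereas widening generally raises clearance. A fitted volume slope could therefore really be a shape effect, and I would be extending it to 40 litres.

First, I will measure the tanks' water depth and internal diameter, so that I can include their ratio in new assays.

Next, I will separate volume from shape using D = (4V/(πr))^(1/3) and h = rD, in millilitres and centimetres. For 160 and 260 mL, I need diameters of 7.4 and 8.7 cm at r = 0.5, and 6.3 and 7.5 cm at r = 0.8. I will test the interaction between volume and ratio, since proportional scaling still changes depth and has not been directly validated.

Each geometry gets about six grazed vessels and six ungrazed controls, with equal body size, animals per litre, initial algae and intermittent mixing. Clearance is F = V × ln(Cc/Cg)/(Nt), with final control and grazed densities Cc and Cg, N animals and duration t.

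I will check that oxygen and control counts match across shapes, although that cannot rule out altered grazing. Filming from two perpendicular directions will give me average speed as total distance over total time, rests included. The behavioural explanation is correlational, so speed will not become a correction factor.

Finally, I must run real tanks beside the beakers. The evidence covers only a few hundred millilitres, and directional tank lighting may override the pattern. Using the tank's own F, the number of animals needed just to balance algal growth is the algal specific growth rate times tank volume divided by F, in matching units.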